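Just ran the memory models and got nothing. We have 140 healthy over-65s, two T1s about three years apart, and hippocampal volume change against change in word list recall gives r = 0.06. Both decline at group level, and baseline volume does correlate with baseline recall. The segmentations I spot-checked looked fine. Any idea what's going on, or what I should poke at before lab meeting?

Most likely your change scores are too noisy to correlate. Healthy hippocampi shrink roughly 1% a year, and differences between people over three years are not much larger than measurement error. Recall change is usually worse. With change reliabilities of 0.5 and 0.3, a true correlation of 0.3 appears as 0.12, well inside your confidence interval of about -0.11 to 0.22.

Before lab meeting, I'd do these in order:

1. Estimate each change score's reliability as 1 minus twice the error variance divided by the variance of change, borrowing published retest errors if necessary.
2. Confirm you used a longitudinal pipeline, and reprocess if not. Segmentations can look fine yet wobble by a few percent.
3. Plot change against change, and both against date, looking for outliers and scanner steps.
4. Check recall for ceiling effects and list differences, and see whether poorer performers dropped out, which would narrow the range of decline.
5. Fit a latent change score model using several memory measures, or use a composite, adjusting for age and interval.

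If reliability is low, present the result as inconclusive, with its interval. The baseline correlation is no contradiction, since levels are much easier to measure than change. A later third wave would probably help more than extra participants.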